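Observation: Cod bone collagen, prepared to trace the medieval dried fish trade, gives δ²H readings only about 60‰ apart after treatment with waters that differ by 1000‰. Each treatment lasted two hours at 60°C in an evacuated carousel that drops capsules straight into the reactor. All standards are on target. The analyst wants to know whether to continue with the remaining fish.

Continue without lengthening the treatment or hunting for leaks. Ignoring fractionation, the exchangeable fraction is f = 60/1000, and about 6% (roughly 5–10%) is normal for bone collagen under these online conditions. The often quoted 17–25% derives mainly from offline methods, possibly inflated by re-adsorbed moisture, and is too high even when halved.

Measure f for each fish and calculate δnon-exchangeable = (δtotal − f × δwater) / (1 − f). Experience differs between laboratories, so check that your fraction repeats in another run.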